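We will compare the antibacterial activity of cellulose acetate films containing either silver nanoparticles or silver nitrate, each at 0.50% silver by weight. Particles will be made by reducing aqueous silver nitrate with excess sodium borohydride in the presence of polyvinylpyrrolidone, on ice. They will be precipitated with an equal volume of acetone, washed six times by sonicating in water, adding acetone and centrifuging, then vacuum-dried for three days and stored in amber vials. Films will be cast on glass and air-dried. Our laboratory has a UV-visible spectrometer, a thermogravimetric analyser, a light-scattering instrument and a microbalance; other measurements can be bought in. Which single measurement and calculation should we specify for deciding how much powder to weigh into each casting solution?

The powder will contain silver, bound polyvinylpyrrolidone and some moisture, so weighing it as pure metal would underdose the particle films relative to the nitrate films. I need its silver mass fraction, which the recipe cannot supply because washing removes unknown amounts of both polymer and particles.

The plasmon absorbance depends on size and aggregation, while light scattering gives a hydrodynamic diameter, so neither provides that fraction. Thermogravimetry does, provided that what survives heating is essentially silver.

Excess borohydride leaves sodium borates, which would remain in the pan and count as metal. Whether washing removes them depends on what liquid is actually poured off. The pellet is sonicated in water, but acetone goes in before every spin, and sodium borates dissolve poorly in acetone-rich mixtures. The salt could therefore dissolve and come down again with the particles on all six rounds.

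I cannot work out from the recipe how much would remain, so this is a risk of unknown size. Heating would not settle it, because dehydrated borate gives as steady a plateau as silver does. Any carryover would make me weigh out too little powder, and the particle films would look weaker than they should. That justifies paying for a measurement specific to silver.

I would buy in total silver by ICP-OES on a weighed portion of the finished powder, fully digested in chloride-free nitric acid. The powder required is 0.0050 times the total dry film mass, divided by the measured silver mass fraction. If that fraction were 0.70, a 1.000 g film would need 7.14 mg of powder. My one precaution is to take the assay and casting portions from the same well-mixed, desiccated batch. I am confident this gives the intended loading however much borate survives.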